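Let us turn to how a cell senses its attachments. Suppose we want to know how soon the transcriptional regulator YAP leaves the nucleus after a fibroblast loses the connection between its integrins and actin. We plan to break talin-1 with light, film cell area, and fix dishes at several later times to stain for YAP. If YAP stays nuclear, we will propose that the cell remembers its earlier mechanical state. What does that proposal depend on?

Above all, it depends on the connection having opened. You might reach for a photocleavable insert, PhoCl or PhoCl2c. But placed after residue 447 of talin-1, these fail to collapse fibroblasts even with minutes of intense 405 nm light. Your apparent memory could belong to a cell whose talin is still carrying force.

So use the noncovalent pair AsLOV2-Zdk2, in its V416L form. At that site, it collapses many cells within tens of seconds, using blue pulses hundreds of times weaker.

First, divide talin after residue 447. One chain is the N-terminal fragment, then mCherry, then AsLOV2(V416L). The other is Zdk2, then YPet, then the C-terminal fragment.

Second, express them in talin-null cells. You need to see adhesion restored in the dark by both together, and by neither separately.

Third, film at 514 and 561 nm. Keep 488 nm away from the living cells, because it promotes unbinding and could start your clock early.

Fourth, pulse your chosen region repeatedly at 458 nm. Begin at about 3.2 mW/cm² with four scan iterations. The pair can rebind, so continue pulsing until you fix the dish.

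Fifth, give exactly that illumination to cells with light-insensitive AsLOV2, which combines C450A, L514K, G528A, L531E and N538E. If those cells respond, turn the light down.

Sixth, follow area and both colors against the starting values and unlit regions. When the colors part, you have evidence of release. When they overlap, release may still have happened. For a weak response with overlapping colors, the first thing to try is a shorter gap between pulses, provided the control remains unaffected.

And should a cell stay spread, confirm release and stress it mechanically before saying that it can do without the linkage. For our YAP question, then, we start the clock at verified release, and we make no claim about memory from cells that lack it.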